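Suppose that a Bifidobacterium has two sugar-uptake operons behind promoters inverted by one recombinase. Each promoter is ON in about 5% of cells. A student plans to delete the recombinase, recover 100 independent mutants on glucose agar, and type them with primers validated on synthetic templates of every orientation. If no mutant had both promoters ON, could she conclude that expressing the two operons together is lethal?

Faulty primers can be discounted, because they detect all the orientations on control templates.

Her argument rests on an absence among clones fixed from an uneven mixture. Fixing a state makes it permanent without making it more frequent, so a healthy but uncommon type can go unseen simply because no founder had it.

With independent switches, double-ON cells are 0.25% of this population. A hundred mutants would lack them nearly four times in five even if they grew perfectly. Lethality would be an unsupported conclusion.

A fair test must first make the combination easy to reach. She should take one deletant, restore the recombinase on a replicating plasmid, and later cure that plasmid to fix the new orientations. In Bacteroides, this can remove the native bias, perhaps owing to increased expression. Whether it does so in Bifidobacterium must be checked by orientation PCR, which should show ON and OFF well represented at both promoters before curing begins.

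She should then passage several cultures without selection and type plasmid-free clones, about 30 if double-ON is expected at 10%. Several independent, growing double-ON isolates, shown to express both operons, would refute lethality under those conditions. If none appears, she should try installing that orientation by allelic exchange.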